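When testing vision in Xenopus laevis tadpoles around stage 48, it is natural to keep them well fed for every assay. Yet in a pattern-following (optomotor) test, satiated tadpoles often swim too little for their direction to be scored. Training them to avoid red light paired with shock has the opposite problem: hungry tadpoles fail to learn. Both points come from practical experience and are less certain than a controlled comparison would make them.

Satiety itself may reduce swimming, but that isn't established, and scoring direction at a single moment could also miss animals that swim intermittently. How hunger would interfere with learning is unknown.

For the pattern test, withholding food for 24 hours beforehand works, though it isn't established as necessary or as the best duration. Place three to five tadpoles in a 15 cm dish of 0.1× Marc's Modified Ringer's solution, on a monitor showing clusters of triangles circling the outer part of the dish at 18 degrees per second. After 15 minutes, score each animal as clockwise, counterclockwise or other (motionless, crossing the center or colliding). Reverse the rotation, score again after 15 minutes, and average the two phases. Under these conditions, about four in five sighted tadpoles swim with the pattern. Roughly two in five blind ones also swim in that direction, so judge performance against a blind baseline. Keep feeding identical across the groups you compare, and don't take a motionless tadpole as evidence of blindness.

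Do not carry the fast over to color-avoidance training. Feed directly before training and keep food in each arena throughout. Feeding also doesn't make every measure of swimming unusable. In 60 mm arenas with continuous tracking and no rotating pattern, freshly fed tadpoles swim enough for their speed and circling direction to be measured.

The 24-hour fast is known to be workable for the rotating-triangle test in tadpoles around stage 48 reared at 16 °C. Don't assume that it helps, or is harmless, at other stages or temperatures, with other stimuli or in other species. To check it in your own setup, split a clutch into just-fed and fasted groups and test several dishes of each in clean medium at the same time of day. Count how many animals swim separately from how many of the swimmers follow the pattern.

Set the feeding schedule by the assay: withhold food for 24 hours before pattern following, and feed before and during avoidance training.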